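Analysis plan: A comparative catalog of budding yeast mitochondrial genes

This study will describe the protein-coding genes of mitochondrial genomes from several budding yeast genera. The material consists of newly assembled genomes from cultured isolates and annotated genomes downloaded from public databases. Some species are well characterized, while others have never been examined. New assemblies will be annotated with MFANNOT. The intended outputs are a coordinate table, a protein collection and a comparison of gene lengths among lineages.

Gene boundaries. All coordinates will be defined with MFANNOT under table 4 (`-g 4`), regardless of the code each species uses. Table 3, although named for yeast mitochondria, permits the program to initiate at AUA. Because that triplet is frequent in AT-rich flanking DNA, many genes would acquire false 5′ extensions that inflate their lengths while passing checks for completeness and internal stops. The two tables share stop codons and both assign UGA to tryptophan.

Code assignment. Saccharomyces will be assigned table 3. For unfamiliar species, the code will be inferred with Codetta or from conserved alignment positions. Table 3 will apply where CUN encodes threonine, and table 4 where it encodes leucine. A custom table will be considered where CUN is reassigned but AUA appears to remain isoleucine. Assignments for rare codons will be marked provisional, since inference can miss further reassignments, as in Eremothecium.

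Translation. Exons will be extracted at the table 4 coordinates, joined and translated with the assigned code. MFANNOT's proteins will be retained only for table 4 species. Exported records will state the code used for translation.

Public data. Downloaded annotations will be curated by the same procedure before pooling.

Quality control. Each core gene will be checked for an AUG start, and its aligned N-terminus and length will be compared with curated homologs. Overhangs that begin at AUA upstream of the conserved methionine will be flagged for correction. The typical size of this artifact is not well established, so a parallel table 3 run will be used solely to measure it in these genomes.

Manual review. Truncations, readthroughs and intron boundaries will be inspected independently of table choice. Genuine +1 frameshifts in some Kazachstania and bypassed elements in some Magnusiomyces will be annotated by hand. The preference for AUG reflects a lack of demonstrated AUA initiation and will yield to direct evidence of an alternative start.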